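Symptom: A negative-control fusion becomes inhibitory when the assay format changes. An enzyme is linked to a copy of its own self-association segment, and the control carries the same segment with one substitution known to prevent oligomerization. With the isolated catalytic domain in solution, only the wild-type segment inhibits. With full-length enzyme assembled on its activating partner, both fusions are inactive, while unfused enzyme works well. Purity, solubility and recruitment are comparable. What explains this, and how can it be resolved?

The likeliest explanation is that the mutant segment retains weak affinity. In a symmetric dimer the substitution damages both partners, but your segment faces an intact site, tethered at high local concentration. Assembly need not displace it, since an enzyme form or buffer that favors self-association may also tighten its grip.

Alternatively, any appendage at that position may obstruct the assembled enzyme. To distinguish these, scramble the segment, keeping its composition and linker but moving key contacts out of register. Compare it with unfused enzyme at matched concentrations in the full-length assay, optionally alongside a segment with two or three interface substitutions.

If full activity returns, residual binding was probably responsible, and the scramble is your new control. Otherwise, test another scramble and the linker alone. If those also inhibit, lengthen the linker or move the segment to the other terminus. Include a protease site, since recovery after cleavage confirms the enzyme is functional.

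Until a control stays active in this format, claim sequence-specific inhibition only for the isolated domain.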